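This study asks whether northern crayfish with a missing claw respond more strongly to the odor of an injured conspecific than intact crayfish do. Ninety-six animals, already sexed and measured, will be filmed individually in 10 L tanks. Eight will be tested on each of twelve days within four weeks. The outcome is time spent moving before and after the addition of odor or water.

All cue trials will share one frozen pool. Killing a donor daily would tie cue quality to date and require twelve animals instead of three. Wound rinse remains active for about a month at −20°C, even at one donor per 10 L of working solution.

1. We will chill three donors, representing both sexes, for ten minutes and kill them by midline splitting without anesthetics.
2. We will cross-section both claw palms and three abdominal joints, flushing both faces of each cut with 10 mL of water apiece to collect 100 mL per donor.
3. We will filter and pool the rinse, then immediately freeze twelve 20 mL aliquots and three spares at −20°C.
4. Each day, we will dilute one thawed aliquot tenfold, use it within 3.5 hours and discard the remainder.
5. Food odor will precede both five-minute observations, because a resting animal cannot slow down. Animals moving for under 30 seconds at baseline will be excluded.
6. Between observations, we will deliver 20 mL of cue or water within 5 cm of the animal. Exposure equals working concentration times dose volume divided by tank volume: 1 donor/L × 0.020 L ÷ 10 L = 0.002 donors/L.
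7. We will score movement as (after − before)/before and model it on stimulus, claw status and their interaction, with day as a block. All four groups will be represented daily.

Laboratories report inconsistent success with freezing, so we will confirm that thawed cue gives more negative scores than water and examine whether that gap narrows with date. Continued activity will not prove full potency, since this dose probably saturates the response. Saturation could also hide a subtle claw effect. Pursuing one would require piloting hundredfold to thousandfold dilutions, where a graded response is unconfirmed. We will avoid refreezing and storage beyond a month, as both are untested.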